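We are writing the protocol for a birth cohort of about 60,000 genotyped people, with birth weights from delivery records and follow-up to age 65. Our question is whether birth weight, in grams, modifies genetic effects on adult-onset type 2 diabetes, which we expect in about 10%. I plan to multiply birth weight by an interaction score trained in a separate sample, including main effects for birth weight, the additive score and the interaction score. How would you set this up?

Your model is the right one, and measured birth weight should stay in the product.

A heritable exposure does deserve a second look. If the outcome substantially modifies genetic effects on the exposure, the product of interaction score and measured exposure contains the outcome itself, and the test reports an interaction in the wrong direction. That would be a concern with adult weight, which diabetes can change. You would then multiply by the exposure's additive polygenic score and test both ways.

Birth weight is heritable too, but it is fixed decades before the disease begins, so you know the direction. Your outcome is also binary, and with the three main effects you list, the usual test is calibrated. For a continuous exposure it is more powerful than the version using the exposure's score, which has low power at a prevalence near 10%. Switching would make a real interaction easier to miss.

1. In the training sample, scan diabetes with terms for each variant, birth weight and their product, plus covariates. Make sure nobody also appears in your target cohort.
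2. In the cohort, use the variant main effects to compute the additive score, S_add, and the variant-by-birth-weight effects to compute the interaction score, S_int. Code birth weight the same way in both samples.
3. Fit the logistic model diabetes ~ S_add + birth weight + S_int + S_int×birth weight + covariates, including sex and ancestry principal components.
4. Keep all three main effects whether or not they are individually significant.
5. Test the product's coefficient, and report it with its confidence interval.

Write S_int×birth weight into the protocol as your primary test, and proceed as planned.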